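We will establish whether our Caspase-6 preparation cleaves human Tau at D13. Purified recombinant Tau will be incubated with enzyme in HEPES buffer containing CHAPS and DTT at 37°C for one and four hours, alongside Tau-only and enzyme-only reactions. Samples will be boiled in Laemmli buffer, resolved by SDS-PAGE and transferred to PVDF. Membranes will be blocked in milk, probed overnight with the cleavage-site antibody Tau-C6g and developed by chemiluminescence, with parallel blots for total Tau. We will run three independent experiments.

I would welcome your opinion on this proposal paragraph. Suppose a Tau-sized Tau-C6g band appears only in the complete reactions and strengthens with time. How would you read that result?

Cleavage after D13 removes only thirteen residues, roughly 1.5 kDa, so the large product should migrate close to intact Tau. A Tau-sized band is therefore expected, and the total Tau blot may show little change. Because size cannot locate the cut, the assignment rests on the antibody, taken here to recognize the new amino terminus beginning at residue 14.

Recognition of uncleaved Tau would produce a band in the Tau-only lane, as would cleavage by a protease contaminating the substrate. Recognition of something in the enzyme preparation would show in the enzyme-only lane, and caspase subunits are much smaller than Tau in any case. None of these explains a band that requires both components and grows with time.

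The controls would not reveal cross-reaction with another cleavage product. Caspase-6 can also cut near the carboxyl terminus, at D402 and D421, leaving large fragments that would accumulate similarly. However, those fragments present new carboxyl-terminal aspartates, which are chemically quite unlike the amino terminus exposed by D13 cleavage, so this confusion is unlikely for such an antibody. A protease copurifying with Caspase-6 would also escape the controls, but cutting precisely after aspartate is characteristic of caspases and unusual for ordinary contaminants. The stated claim, moreover, concerns the preparation itself. HEPES, CHAPS and DTT are suitable for caspase activity, and any chemical cleavage during boiling should affect Tau alone as well.

The result can be read with reasonable confidence as showing that the preparation cleaves Tau at D13 in vitro, with a small residual risk resting on antibody specificity. It would not show what fraction is cleaved, that D13 is the preferred site, or that cleavage occurs in cells. For the stated aim, the work should go ahead as planned.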